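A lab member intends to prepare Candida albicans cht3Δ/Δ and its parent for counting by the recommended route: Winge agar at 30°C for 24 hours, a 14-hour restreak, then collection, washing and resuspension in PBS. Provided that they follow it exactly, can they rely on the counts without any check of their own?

No. The mutant shows no evident separation defect on these plates, but mild clustering is easily missed and lowers counts.

1. Grow both strains in YPD at 30°C too, and wash everything identically, so that handling is matched.
2. Score a few hundred particles per sample blind for m, the mean cells per particle.
3. Confirm that the broth mutant clusters. Otherwise, recheck your strain and scoring.
4. Use the plate suspensions if their m values match. If the mutant's is higher, multiply each count by its own m and treat the inocula as unequal.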